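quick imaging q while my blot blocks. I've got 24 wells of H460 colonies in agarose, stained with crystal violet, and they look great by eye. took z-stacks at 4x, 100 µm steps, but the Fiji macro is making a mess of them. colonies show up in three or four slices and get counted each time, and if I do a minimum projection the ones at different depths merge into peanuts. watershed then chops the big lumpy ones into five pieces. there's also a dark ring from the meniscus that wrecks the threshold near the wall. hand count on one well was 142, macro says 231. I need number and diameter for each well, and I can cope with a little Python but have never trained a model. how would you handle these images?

I'd detect colonies in each slice, then link the detections through z and measure each colony once, where it's sharpest. That keeps the depth information that separates your peanuts, and it needs only scikit-image, with no training.

- Mask the wall first. Use a circle just inside the meniscus ring, the same size for every well, and report counts for that area. Scaling up to the whole well assumes an even spread.
- Flatten each slice by dividing it by a heavily blurred copy, with a sigma several times your largest colony's radius.
- Smooth by 1 to 2 pixels, apply one threshold across all wells, fill holes and run regionprops. Skip watershed, since it's splitting your lumpy colonies.
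- Score each object's sharpness as the mean Sobel gradient along its outline, and discard obvious blurs.
- Link objects in neighboring slices whose centers lie within about half a colony radius, and keep the sharpest. If a track has two clear sharpness peaks a few slices apart, keep both, as those are probably stacked colonies.
- Calculate equivalent diameter from the area in that slice, then apply your size cutoff, such as 50 µm. Flag objects with solidity below about 0.85 for a quick look.

Tune on your 142 well, then check three others by hand, including a sparse and a crowded one. Save numbered overlays, because misses and double counts can cancel to give a convincing total. Agreement within about 10%, without bias between treatments, is a sensible target.

If you'd rather stay in Fiji, TrackMate can do the linking if you swap z for time and use its thresholding detector. If outlines remain the problem, try pretrained Cellpose on the slices and link its masks the same way. For sparse wells, an extended depth of field projection is simpler, though true overlaps will still merge.

With only 24 wells, I'd correct the last few peanuts by hand, blinded to treatment.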